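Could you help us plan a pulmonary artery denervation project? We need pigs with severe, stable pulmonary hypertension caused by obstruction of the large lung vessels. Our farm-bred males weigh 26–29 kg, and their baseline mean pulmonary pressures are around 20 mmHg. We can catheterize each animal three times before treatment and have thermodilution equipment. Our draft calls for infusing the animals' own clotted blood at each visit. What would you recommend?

Replace the clot with sterile size 0 silk cut into 15 cm strands. Pigs clear clot, whereas long silk stays in the main and lobar arteries as fibrin-coated plugs. Do not count on extra short pieces doing the same job. You need no beads, ligation or nitric oxide synthase inhibitor.

Ventilate on room air at normal carbon dioxide levels. Fit a long 6 Fr sheath with a Y-connector and a thin pressure catheter, then drive in one strand at a time using a 10 mL syringe of saline. Most visits take 15–30 strands.

Space your visits a week apart. Treat the left lung until mean pulmonary pressure exceeds 40 mmHg, then the right, past its cranial branch, until it exceeds 45, and finally the left until it exceeds 50. Halt immediately if output declines, mean systemic pressure slips below 60 mmHg or the artery is fully occluded. Even so, budget for deaths.

Schedule denervation four weeks later, anticipating roughly 50 mmHg. Experience with this approach is narrow, so confirm pressures and angiograms in a pilot first.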